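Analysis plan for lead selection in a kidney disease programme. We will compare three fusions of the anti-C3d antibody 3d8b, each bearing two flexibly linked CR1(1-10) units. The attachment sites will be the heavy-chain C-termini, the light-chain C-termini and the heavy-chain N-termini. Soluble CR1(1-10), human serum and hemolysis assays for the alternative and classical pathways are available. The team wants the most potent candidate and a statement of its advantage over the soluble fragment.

Each candidate will be titrated beside the monomer in both pathways, in moles of intact protein, with serum conditions held the same within each assay. We will calculate monomer IC50 divided by fusion IC50 for each pathway and compare the two ratios without pooling them.

One multiplier would misdescribe these molecules. In human serum, two-unit C-terminal fusions of this family are roughly 6 to 12 times as potent as the monomer in the alternative pathway, far above the twofold predicted by counting domains. They remain potent classical-pathway inhibitors but lack that large gain there. Where the ratios differ, our first approach will be to try a separate potency expectation for each pathway, taken from its own ratio.

Attachment site also matters, especially in the classical pathway. C-terminal fusions outperform N-terminal ones, and attachment to both heavy-chain C-termini is the most potent format. These in vitro gains supply no multiplier for kidney tissue or dosing.

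Because potency is the goal, we will choose the heavy-chain C-terminal format and report its two ratios side by side.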